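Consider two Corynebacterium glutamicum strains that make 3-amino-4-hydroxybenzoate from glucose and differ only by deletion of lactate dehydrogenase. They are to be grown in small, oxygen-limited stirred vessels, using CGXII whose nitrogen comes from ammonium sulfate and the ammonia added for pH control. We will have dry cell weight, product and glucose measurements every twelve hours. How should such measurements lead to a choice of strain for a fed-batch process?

Start with how product accumulates. At constant volume, titre is P = ∫qX dt, where X is biomass concentration and q is production rate per unit biomass. A growth curve reports only X, so ranking by growth assumes that q is similar in both strains. Here it is not. In urea-free batch, expect Δldh to reach roughly half the parent's biomass, an uncertain gap, but about 1.7 times its titre.

Dividing by biomass does not settle the choice either. Halving X at unchanged P doubles P/X with no extra product. The ratio at a common time can shortlist strains, but titre must be checked too.

Next, X depends on the medium as well as the genotype. Urea improves this mutant's growth, for unknown reasons, so the deficit is not a fixed cost. Yet we cannot multiply the old q by the improved X, because urea's own effect on production is not established. It might also benefit the parent. The procedure follows from these unknowns.

1. Grow each strain with and without urea, side by side and in replicate. Compare doses, as no best one is known.
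2. Match volume, agitation and aeration, since a dissolved oxygen reading of zero does not define oxygen supply.
3. Measure biomass, titre and by-products. For each strain, subtract the result without urea from the result with it.
4. If the mutant's growth rises without a loss of titre, use urea for both in fed-batch. Equal gains indicate a general medium improvement. If nothing changes, seek another limit, but keep a slow grower with good titre.
5. In fed-batch, measure titre and by-products again, and calculate yield as product formed divided by glucose consumed.

With urea, expect matching growth early in fed-batch, and a final titre and yield about a third higher in the mutant. That rests on one strain in a lysine-producing background, so let your own fed-batch titre and yield, in one common medium, decide.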